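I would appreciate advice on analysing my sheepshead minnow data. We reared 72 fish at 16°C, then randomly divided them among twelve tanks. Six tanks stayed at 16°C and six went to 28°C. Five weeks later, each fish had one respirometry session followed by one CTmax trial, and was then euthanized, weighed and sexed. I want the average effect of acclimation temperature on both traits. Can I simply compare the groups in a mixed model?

Yes. Testing order matters when fish are measured cold after warm acclimation or warm CTmax trials, because that history can keep CTmax elevated and metabolism depressed for weeks. Your fish each received one treatment, and the cool group was reared at 16°C, so it has no warm history to carry over.

Fit `trait ~ temperature + log(mass) + sex + (1 | tank)`, logging metabolic rate and allowing unequal variances if needed. Report the temperature effect with its confidence interval. You need no order term or additional acclimation time.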